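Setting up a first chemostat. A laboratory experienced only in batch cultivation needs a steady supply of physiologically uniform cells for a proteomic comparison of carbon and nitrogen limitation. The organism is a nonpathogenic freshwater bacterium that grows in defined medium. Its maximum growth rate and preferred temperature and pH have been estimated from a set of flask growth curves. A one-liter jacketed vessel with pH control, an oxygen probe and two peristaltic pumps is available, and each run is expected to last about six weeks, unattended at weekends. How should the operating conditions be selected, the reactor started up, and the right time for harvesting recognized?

Run both limitations at the same dilution rate, about 30 to 40% of the maximum growth rate, so that growth rate does not confound the comparison. Use about 700 mL at the preferred temperature and pH, keeping dissolved oxygen above 30% of air saturation. One pump supplies medium, while the other runs faster, drawing from a tube at the surface to fix the volume.

If glucose is suitable, try 1 g/L with 1 g/L ammonium chloride for carbon limitation, and 3 g/L with 0.15 g/L for nitrogen limitation. Confirm in flasks that halving the limiting nutrient roughly halves the yield.

Calibrate the probes and pumps, inoculate at 2 to 5%, and start feeding in late exponential phase. Weigh the effluent to verify flow. Fit a drip break against growth up the feed line, and provide four days of medium and waste capacity for weekends.

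Harvest after at least five volume changes, once optical density varies by less than 5% over two more, oxygen is steady, and the limiting nutrient is nearly undetectable. Withdraw up to 10% directly from the vessel, chill, pellet and freeze immediately.

If density keeps falling, check flow, medium, pH and oxygen first. Less likely, the best temperature in a single batch may be too warm for sustained growth. Check that growth rate holds over three serial flask passages, and try a few degrees cooler if it declines.

Because mutants and wall growth accumulate, three independent two-week runs per limitation are preferable to one of six weeks, if growth rate permits. Otherwise, harvest at the earliest steady state, and restart if biofilm appears.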